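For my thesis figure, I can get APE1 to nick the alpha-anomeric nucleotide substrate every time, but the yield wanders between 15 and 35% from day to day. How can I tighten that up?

My best bet is small differences in free magnesium or pH, since APE1 incision at alpha-anomeric nucleotides is sensitive to both and a partial reaction shows every change in rate. First run triplicates from one master mix and load one sample three times. Scatter between loadings points to the gel, scatter between reactions to pipetting or timing, and tight agreement to your daily setup.

1. Make one batch of buffer, with the pH set at reaction temperature, and freeze single-use portions. At 0.1 to 0.5 mM magnesium, EDTA from TE matters, so keep oligos in EDTA-free buffer.
2. Use a fresh enzyme aliquot each day, diluted just before use in low-binding tubes with 0.1 mg/ml BSA. Pipette at least 2 µl.
3. Anneal enough duplex for the whole figure with a 1.2-fold excess of complement, and check it on a native gel.
4. Prewarm to 37°C, stagger the starts, and quench on a timer with formamide/EDTA.
5. Quantify product as a fraction of the total lane signal, using unsaturated scans.

If it still wanders, fit rates from four or five time points and normalise to a reference reaction run the same day. For the thesis, show one representative gel beside three independent experiments with their mean and standard deviation. A spread of a few percentage points is normal.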